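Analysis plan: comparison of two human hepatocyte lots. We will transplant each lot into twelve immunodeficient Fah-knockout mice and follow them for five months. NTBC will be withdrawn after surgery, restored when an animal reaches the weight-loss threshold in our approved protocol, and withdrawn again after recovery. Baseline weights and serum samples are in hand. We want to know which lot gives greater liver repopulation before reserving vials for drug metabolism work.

The first decision is whether weight gives enough warning to guide rescue. It fails in Fah-deficient rats, which typically survive only about ten days without NTBC and whose weight does not reliably follow liver injury. Those hosts need a calibrated calendar, such as 7 days at 0.2 mg/L alternating with 4 days at 5 mg/L.

Our hosts are mice. They decline over roughly one to two months after withdrawal, which leaves time to act on falling weight. We will therefore use weight-guided cycling as proposed, with the usual clinical checks and humane endpoints.

Mice will be randomized to lots, and both groups will share the same rescue threshold. We will measure serum human albumin monthly and plot each animal's trajectory. The primary outcome will be the human-marker-positive fraction of whole sections from three lobes, averaged to give one value per mouse and scored blind to lot. We will report the difference between lots with its 95% confidence interval, alongside deaths, early removals, and total days off NTBC.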